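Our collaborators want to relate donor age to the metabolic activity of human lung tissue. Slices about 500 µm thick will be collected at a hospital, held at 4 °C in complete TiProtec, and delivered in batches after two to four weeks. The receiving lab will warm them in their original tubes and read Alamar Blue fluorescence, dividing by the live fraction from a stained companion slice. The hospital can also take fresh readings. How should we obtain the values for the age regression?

Omit deferoxamine and LK 614 from all the stored samples, and use fresh readings for the main age analysis. The reasons follow from what makes up the signal.

After blank subtraction, a stored reading is S = F × R(t) × C(t). Here F is fresh activity, R is the fraction retained after time t without these iron chelators, and C is the additional effect of storage and rewarming with them.

C is near one at two weeks, but roughly a half at three and a fifth at four. Identical donors could therefore differ severalfold through delivery timing alone. Dividing by the live fraction cannot cancel C, because staining looks much the same in either formulation.

Leaving the chelators out sets C to one. R remains, falling to about a half by four weeks, so keep delays short and equal.

Since these sizes are tentative, estimate them with matched punches in both solutions, using your actual delay and warming procedure. For each donor, calculate retention as 100 × (stored − blank) / (fresh − blank). Retention with chelators divided by retention without them gives C.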